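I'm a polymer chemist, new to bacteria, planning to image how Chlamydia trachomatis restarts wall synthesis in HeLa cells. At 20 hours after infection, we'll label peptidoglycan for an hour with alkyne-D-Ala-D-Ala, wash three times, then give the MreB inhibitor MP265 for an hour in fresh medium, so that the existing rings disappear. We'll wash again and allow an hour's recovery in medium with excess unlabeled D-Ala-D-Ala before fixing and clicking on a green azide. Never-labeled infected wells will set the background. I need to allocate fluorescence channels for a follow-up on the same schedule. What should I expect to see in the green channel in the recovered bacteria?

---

The simple expectation is that the recovered bacteria will be dark, because the labeled rings are dismantled and their replacements form in unlabeled dipeptide. That only holds if losing the rings also clears the alkyne, so I need to follow where the probe goes.

The dipeptide is first joined to a soluble cytoplasmic precursor, which is converted to lipid II and then polymerized. In your terms, the pulse labels a monomer reservoir as well as the polymer. Three washes remove probe from the medium, but they won't extract charged precursors from bacteria inside an inclusion inside a host cell. Inhibiting MreB then stalls ring assembly, which should preserve some of that reservoir, and any free probe lingering in the host could keep feeding it. Small precursors are largely lost during fixation and permeabilization, so inhibited bacteria could look dark despite having held usable label while alive. Recycling of the dismantled rings might contribute too, though I'm less sure of that.

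Would the chase suppress this? Unlabeled D-Ala-D-Ala competes at the step where dipeptide enters the precursor, so it shouldn't displace alkyne that is already built in. It also arrives only when the inhibitor comes off, leaving the stored material first in line for polymerization. An hour of synthesis and turnover could dilute that signal considerably, which is my main uncertainty, but I wouldn't count on it erasing everything. Your never-labeled wells measure nonspecific staining and cannot show this carryover.

On balance, I expect green to reappear as patches or rings at sites of new synthesis, probably dimmer than the original rings but above background. I think that is more likely than darkness, and it would not mean the old wall survived. Keep green reserved for the alkyne in the follow-up, and put any new marker in a separate channel.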